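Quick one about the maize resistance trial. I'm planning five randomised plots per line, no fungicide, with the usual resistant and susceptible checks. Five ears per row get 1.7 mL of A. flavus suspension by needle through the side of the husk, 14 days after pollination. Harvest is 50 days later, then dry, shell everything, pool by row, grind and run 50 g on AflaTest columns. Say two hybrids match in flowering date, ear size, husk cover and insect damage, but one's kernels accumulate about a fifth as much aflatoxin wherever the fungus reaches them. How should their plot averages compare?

I'm thinking of each pooled sample as a small mass of heavily contaminated kernels diluted by a much larger mass of clean ones. Since you shell everything and the ears are the same size, that dilution should be similar for both hybrids, and a fivefold difference in the infected kernels should carry through.

The needle does more than deliver spores to one spot. It wounds kernels, and some of the 1.7 mL can run under the husk towards the base, while natural infection may also enter at the tip. Could toxin from those places blur the comparison? It would if it added a large background that was equal in both hybrids, or if one had much more infected tissue. But flowering date, husk cover and insect damage match, and the plots are randomised, so I'd expect similar exposure. More importantly, the fivefold difference applies wherever the fungus reaches the kernels. Infection at the tip or base therefore raises both totals in about the same proportion. One hybrid would need roughly five times as much infected grain to erase its advantage, and nothing here suggests that.

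After harvest, drying, grinding and extraction are shared, and I see no reason for them to favour either hybrid. The column does have a finite capacity, which could compress the difference if the higher samples exceeded its working range, but the usual dilution and rerun of high extracts deals with that. A well-mixed grind also makes 50 g a reasonable subsample despite the patchy contamination.

I'd expect the lower-accumulating hybrid to average about one fifth as much aflatoxin as the other, for example roughly 100 against 500 μg/kg, with the absolute levels depending on the season. Individual plots will scatter widely, so the observed ratio won't be exactly five, but your design should show the difference without a substantial systematic distortion.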